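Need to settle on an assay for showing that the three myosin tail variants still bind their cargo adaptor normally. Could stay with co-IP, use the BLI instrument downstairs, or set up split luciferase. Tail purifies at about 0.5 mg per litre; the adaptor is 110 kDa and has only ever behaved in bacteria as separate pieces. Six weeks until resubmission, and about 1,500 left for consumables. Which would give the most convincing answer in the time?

I'd stay with co-IP and make it quantitative, since it already works and uses full-length adaptor.

- Run three or four independent experiments with matched expression, including wild type, tag alone and ideally a known nonbinding mutant.
- Use three adaptor levels, because saturation can hide weaker binding.
- Keep washes brief and identical, blot within the linear range, and normalise adaptor to recovered tail. Report ratios to wild type with confidence intervals.
- If the tail contacts more than one adaptor region, also compare wild type and variants against each separately, using your bacterial pieces if suitable. One surviving contact can sustain the co-IP when another is lost.

BLI is better if reviewers demanded affinities and you already have a soluble fragment containing the whole binding site. Immobilise the tail, which takes only micrograms, and titrate the fragment. Split luciferase would spend much of your time and money on setup.

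Describe the co-IP result as "retains association", since it can miss modest affinity changes.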